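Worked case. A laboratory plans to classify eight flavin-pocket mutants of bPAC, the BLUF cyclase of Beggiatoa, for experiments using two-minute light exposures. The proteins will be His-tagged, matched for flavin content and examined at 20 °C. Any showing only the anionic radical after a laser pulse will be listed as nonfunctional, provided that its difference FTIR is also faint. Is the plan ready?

Begin by comparing what is measured with what is claimed. The evidence concerns single excitations and changes from baseline, but the verdict concerns total output over minutes. An inefficient switch that resets slowly can end up substantially on, and one that starts partly on has little change to show.

The laser experiment could miss the first kind of mutant, and FTIR the second. Either error lengthens the nonfunctional list.

A BLUF cyclase with both signs can approach wild-type catalytic efficiency in continuous light, possibly for these reasons. Whether these mutants do so needs testing, and the plan is not ready without that test. Measure every mutant's rate across a range of ATP concentrations with the lamp on, and compare its dark rate with the parent's. Look for a flavin red shift under sustained light, even a few nanometres, as a supporting clue, but assign the labels from the rates.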